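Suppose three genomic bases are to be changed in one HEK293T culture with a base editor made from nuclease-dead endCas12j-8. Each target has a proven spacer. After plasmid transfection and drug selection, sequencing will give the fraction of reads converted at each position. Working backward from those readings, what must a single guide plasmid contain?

Targeted conversion requires a functional guide, so the plasmid needs whatever yields three functional guides inside cells. In vitro, Cas12j separates guides using RuvC, which suggests that a RuvC-dead editor needs intervening tRNAs or ribozymes. That step assumes cells behave like the purified reaction. In transfected HEK293T cells, this editor converts all three sites with only direct repeats separating the spacers, even without a closing ribozyme. The design therefore reduces to U6 followed by three repeat-spacer units. Build that first, or append one HDV ribozyme for the arrangement known to roughly equal individual guides.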